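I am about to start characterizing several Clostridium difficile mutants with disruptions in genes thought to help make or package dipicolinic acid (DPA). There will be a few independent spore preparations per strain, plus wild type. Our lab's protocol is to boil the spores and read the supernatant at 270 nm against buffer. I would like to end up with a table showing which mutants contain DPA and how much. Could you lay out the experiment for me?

Make two additions to your protocol: an unboiled control for every preparation, and terbium fluorescence to establish DPA content. C. difficile spores with almost no DPA, as in spoVAC and dpaAB mutants, can still give high supernatant A270. Some preparations exceed wild type before heating and change little when boiled. Your current protocol could list such a mutant as containing DPA.

1. Count the spores and set up two matching tubes from each preparation, wild type included. Each should contain about 2 × 10^7 spores in 1 ml of buffer. The absorbing material, which might come from the spores or from purification, varies in amount between preparations, so one control per strain will not do.

2. Boil one tube for an hour and incubate its partner at 37°C for the same time.

3. Pellet the spores and save both supernatants.

4. Read each at 270 nm, and calculate boiled minus unboiled to remove their common background. Give the raw readings their own columns in your table, since a high unboiled value or a small increase flags a problem.

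5. Take 10 µl of each saved supernatant into 115 µl of 1 mM Tris and 150 mM NaCl containing 800 µM terbium chloride. Prepare a matching well without terbium.

6. Include a series of DPA standards in the same buffer, adding 10 µl of each to the assay just as you do for samples.

7. Wait 15 minutes, then read with excitation at 270 nm and emission at 545 nm. This measurement is free of the false signal.

8. Subtract the wells without terbium, convert the results using your standard curve, and divide the DPA released on boiling by the number of spores.

Fill the DPA column of your table from the terbium results. Where a mutant has high A270 but almost no terbium-dependent fluorescence, and wild type responds strongly, enter it as DPA-deficient.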